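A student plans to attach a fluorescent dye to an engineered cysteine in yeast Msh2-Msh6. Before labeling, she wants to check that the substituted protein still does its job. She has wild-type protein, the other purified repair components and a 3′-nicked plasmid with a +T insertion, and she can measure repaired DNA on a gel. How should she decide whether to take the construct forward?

**1. Most people would first check repair in their usual 100 mM KCl buffer. What might that miss?**

It might miss a salt-sensitive defect in activating Mlh1-Pms1. Msh2-Msh6-S1036P repairs like wild type at 100 mM but falls behind at 140 mM. Whether any other mutant does this, including hers, remains unknown.

**2. Which reactions should she run?**

She should compare her construct with wild type at both 100 and 140 mM total KCl, counting what stocks and diluents contribute and matching the tubes. At each concentration she needs repair reactions, a background without Mlh1-Pms1, and a nicking assay read by denaturing gel and Southern blot. The second concentration is the essential addition, because S1036P also supports nicking at 100 mM.

**3. When should she go on to labeling?**

If both proteins decline at 140 mM, she should retest at an intermediate concentration. If only hers declines, she should record a salt-sensitive defect and choose another cysteine position. If it keeps pace in both assays at both concentrations, she should record it as proficient at those KCl totals and label it.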